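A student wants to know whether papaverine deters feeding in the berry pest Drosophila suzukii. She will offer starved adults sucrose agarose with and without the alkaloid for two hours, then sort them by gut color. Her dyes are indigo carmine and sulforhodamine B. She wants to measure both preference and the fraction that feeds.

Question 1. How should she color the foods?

She should put red sulforhodamine B in the papaverine food and blue indigo carmine in plain sucrose on every test plate.

Question 2. Why not swap the dyes?

Papaverine can make indigo carmine less visible over time. Flies eating blue papaverine food may then seem unfed, and mixed feeders may seem purely red, exaggerating avoidance and understating feeding. The evidence is qualitative, so she can check by aging blue food with and without papaverine.

Question 3. How can she detect dye preference?

She should run separate plates offering red sucrose against blue sucrose.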